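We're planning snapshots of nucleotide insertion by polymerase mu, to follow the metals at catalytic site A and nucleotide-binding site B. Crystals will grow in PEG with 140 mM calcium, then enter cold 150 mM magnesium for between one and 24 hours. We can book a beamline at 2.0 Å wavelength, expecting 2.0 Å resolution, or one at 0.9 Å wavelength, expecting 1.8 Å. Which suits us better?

Your series starts with one species bound and supplies another, so its interpretation depends on knowing how far the handover has gone at each site. Elapsed time won't tell you, because sites can exchange unequally. Nor will the amount of reaction, which records the whole soak and says little about who is present at the end.

If you called site A magnesium as soon as product appeared, you might overlook calcium and describe its long bonds as a stage of insertion. Sharper distances would help only partly, since sodium gives similar ones.

There is reason to suspect this. In the related polymerase lambda, A can remain around 70–80% calcium after a day in concentrated magnesium, even with B fully exchanged or much product made. That behaviour is unexplained and known from one crystal form, so mu may exchange completely.

Book the longer wavelength to find out. Calcium's anomalous signal there far exceeds that of magnesium or sodium, so retained calcium should give a peak at A. Believe a missing peak only when sulfur or phosphorus peaks are visible. At every time point, including the last, test a mixture first, starting from 0.7 calcium and 0.3 magnesium. Hold the sum to one or less, keep B-factors near the ligands', and refine site B and the product fraction independently.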